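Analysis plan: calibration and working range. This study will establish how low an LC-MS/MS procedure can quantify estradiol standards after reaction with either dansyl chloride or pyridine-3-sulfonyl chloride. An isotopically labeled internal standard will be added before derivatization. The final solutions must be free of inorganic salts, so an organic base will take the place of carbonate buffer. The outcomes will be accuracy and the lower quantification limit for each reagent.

Quinuclidine in acetonitrile will serve as the base, because it gives approximately the carbonate signal. Dried standards will receive 20 µL each of quinuclidine (1 mg/mL) and sulfonyl chloride (2 mg/mL in acetonitrile), followed by 15 minutes at 60 °C and evaporation. Pyridine derivatives will then be methylated.

DMAP, although slightly preferable with the aryl fluoride MPDNP-F, is excluded. It carries an unexplained loss of about one third with dansyl chloride and over half with pyridine-3-sulfonyl chloride. Internal standard ratios would conceal that loss while the quantification limit rose, so we will report absolute peak areas alongside them.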